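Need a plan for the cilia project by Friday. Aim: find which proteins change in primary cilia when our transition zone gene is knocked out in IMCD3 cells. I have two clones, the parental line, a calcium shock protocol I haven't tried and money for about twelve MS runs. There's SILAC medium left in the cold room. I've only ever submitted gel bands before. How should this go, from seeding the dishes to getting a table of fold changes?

Use SILAC, but pilot the calcium shock first, since yield is your biggest risk.

1. Confirm both clones still ciliate.
2. Spend two runs on unlabeled pilots, starting with roughly five 15 cm dishes each. Check enrichment and each line's yield by acetylated tubulin and ARL13B blotting.
3. Check the medium's expiry, then label for six doublings with heavy lysine, arginine and dialyzed serum. Use one run to confirm over 95% incorporation.
4. Grow to confluence and serum-starve for 48 hours.
5. Shock, combine knockout and parental supernatants from equal cell numbers, clear debris and pellet cilia. If knockout pilot yields were much lower, consider pelleting separately and matching by acetylated tubulin, since normalization may not correct unequal recovery.
6. Submit four replicates per clone, two label-swapped, as single short gel bands, leaving one spare run.
7. Request normalized MaxQuant ratios and limma statistics, prioritizing changes shared by both clones.

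If yield is poor, switch to cilia-targeted APEX2 labeling.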